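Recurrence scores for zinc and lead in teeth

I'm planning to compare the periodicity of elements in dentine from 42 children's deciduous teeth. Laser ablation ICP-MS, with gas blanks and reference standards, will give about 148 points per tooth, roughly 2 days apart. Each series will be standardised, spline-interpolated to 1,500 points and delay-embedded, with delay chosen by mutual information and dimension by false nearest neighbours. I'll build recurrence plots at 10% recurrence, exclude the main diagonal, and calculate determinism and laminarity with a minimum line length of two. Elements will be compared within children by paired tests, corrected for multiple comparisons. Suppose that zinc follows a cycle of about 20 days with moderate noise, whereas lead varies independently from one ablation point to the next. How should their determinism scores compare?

I'm asking what each step adds to the signal. Standardising only rescales it, and ablation carryover could link neighbouring points, but lead is stipulated to be independent.

The spline does much more. Stretching 148 points to 1,500 puts about ten smoothly connected values into every measured interval. If two stretches of the lead trajectory are close at one step, they will almost always remain close at the next, only 0.2 days later. That already makes a line of length two, so nearly every recurrence counts as deterministic.

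Do the other settings protect me? Embedding can add some lines itself, and its parameters are chosen from the already smoothed series. Fixing recurrence at 10% controls the number of points, but not their clustering. Removing the main diagonal leaves its neighbours intact. Blanks and standards see none of this.

I therefore expect both elements to score near the ceiling, roughly 0.95 or higher, with laminarity also inflated. Zinc may edge ahead, even significantly in paired tests, but the gap won't faithfully measure periodicity. I would analyse the original 148 points, exclude a band around the diagonal, use common embedding settings, and compare each series with versions shuffled before any processing. A periodogram would test zinc's 20-day cycle directly.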